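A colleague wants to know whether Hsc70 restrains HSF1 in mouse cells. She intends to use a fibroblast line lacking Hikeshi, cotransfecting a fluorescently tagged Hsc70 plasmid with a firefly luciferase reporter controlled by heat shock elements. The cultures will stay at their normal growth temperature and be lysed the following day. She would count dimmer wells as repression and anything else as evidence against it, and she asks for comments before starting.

Simple overexpression is the customary test, but it assumes that the added protein can get to the nucleus. In resting HeLa cells without the import carrier Hikeshi, EGFP-Hsc70 actually brightens this kind of reporter. The same fusion with a nuclear localization signal dims it sharply. Her fibroblasts may behave similarly, and she should check before redesigning everything.

She can run a dose series of her current plasmid against a matched control vector, keeping total DNA constant. Each dose should be read with both the heat shock reporter and a constitutively expressed version of the same luciferase. If the heat shock signal falls relative to the constitutive one, her original construct is suitable. If the two climb together, dividing one by the other is a reasonable first attempt at correction. A nuclear-targeted Hsc70 belongs on that plate too, if she has one available.

My recommendation is to run this pilot first, add qPCR for Hspa1a and Dnajb1, and report repression only when those transcripts decline along with the light.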